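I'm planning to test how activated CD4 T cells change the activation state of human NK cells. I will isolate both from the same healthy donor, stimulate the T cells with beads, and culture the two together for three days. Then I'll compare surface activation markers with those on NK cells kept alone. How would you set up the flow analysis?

Mark the NK cells before you mix them, because CD3 and CD4 won't sort out the populations afterwards. In this culture, about 5–40% of NK cells come to stain for CD3 and many stain weakly for CD4, although they retain CD56, CD16 and NKp46. A standard CD3−CD4− gate would compare a subset of your co-cultured cells with almost all of your controls.

Start by checking the purity of the NK preparation, since contaminating T cells would pick up the label too. Incubate the NK cells, including those for control wells, in 5 µM CFSE for 10 minutes at room temperature. Wash and plate them. On day three, disperse any clumps and stain, including a viability dye. Put aside events whose CD4 matches that of the T cells, as they may be doublets or contaminants.

CFSE gives a clear separation, which is why I recommend it. How far the standard gate would skew your activation markers, and which way, remains an open question. Analyse live, CFSE-positive singlets in every well, and leave the CD3-positive and CD4-dim cells in.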